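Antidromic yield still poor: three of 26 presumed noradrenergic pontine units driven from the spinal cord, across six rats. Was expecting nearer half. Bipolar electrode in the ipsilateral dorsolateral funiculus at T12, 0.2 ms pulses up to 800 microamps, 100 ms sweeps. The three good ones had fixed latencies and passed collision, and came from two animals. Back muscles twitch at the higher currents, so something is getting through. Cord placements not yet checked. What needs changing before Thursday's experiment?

My best bet is that the sweeps are too short and the pulses too brief. At 0.5 to 1 m/s over roughly 80 mm, unmyelinated axons would give latencies of 80 to 160 ms, so I may be seeing only the fastest. I'll check whether the three good latencies crowd the sweep limit, and search any continuous recordings for later spikes.

On Thursday I'll use 300 ms sweeps and stimulate at 0.5 Hz or less. Each unit gets the old pulse first, then 0.5 and 1 ms pulses, working up to about 1.5 mA, which separates a missed latency from a high threshold. Twitching only shows that low-threshold motor fibres are being reached. I'll also exclude trials with a spontaneous spike within one latency either side of the stimulus, since collisions will look like failures.

Placement is the next suspect. I'll section the existing cords beforehand, comparing the two successful animals with the other four. During recording, I'll adjust electrode depth for minimum threshold on the first driven cell, try more ventrally if none responds, and mark the site with a lesion.

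If yield stays poor, I'll move to the cervical cord, which shortens latencies and catches axons ending above T12. The pontine sites need checking too, because half is optimistic in dorsal locus coeruleus, where few cells project spinally.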